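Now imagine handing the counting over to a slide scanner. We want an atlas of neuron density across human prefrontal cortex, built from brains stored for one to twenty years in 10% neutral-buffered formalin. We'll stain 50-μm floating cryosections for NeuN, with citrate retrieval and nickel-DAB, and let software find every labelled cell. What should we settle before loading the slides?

Settle the antibody, because software cannot count an unstained neuron. Abcam's rabbit monoclonal ab177487 looks excellent in one-year tissue, yet from five years onward it leaves the cortex almost blank. Your atlas would be mapping storage time. Their mouse monoclonal ab104224, at 1:5,000, still reveals plenty of neurons after two decades.

Experience differs from lab to lab, so inspect your oldest material beside a briefly fixed section. Remember, too, that NeuN, Iba1 and Nissl weaken with storage, while GFAP can strengthen. Start with ab104224, and compare scans only at similar fixation durations.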